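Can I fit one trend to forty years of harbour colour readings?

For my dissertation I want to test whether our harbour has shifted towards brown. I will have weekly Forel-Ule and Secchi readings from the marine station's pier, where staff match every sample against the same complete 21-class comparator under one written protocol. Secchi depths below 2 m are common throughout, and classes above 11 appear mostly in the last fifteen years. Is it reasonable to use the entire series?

Best answer: Yes, use all forty years.

There is a kind of record where late high classes would stop me. The scale combines two sets, Forel for 1-11 and Ule for 12-21, and some old coastal series go years with almost nothing in the upper set despite plenty of turbid water. When nobody knows what the crews used, that could mean either a neglected Ule set or greener water. You would then count the turbid samples reaching class 12 each year and, without equipment records, leave any trend across the changeover unresolved.

Your description supplies what those series lack. Every sample is matched against all 21 classes by one protocol, so the early observers had the browner choices in front of them and picked greener ones. The arrival of high classes cannot be the arrival of the upper set, and dropping the early years would throw away the change you want to measure.

The colours alone won't tell you what caused the shift. Remove any entries outside the scale and fit the whole series as planned.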